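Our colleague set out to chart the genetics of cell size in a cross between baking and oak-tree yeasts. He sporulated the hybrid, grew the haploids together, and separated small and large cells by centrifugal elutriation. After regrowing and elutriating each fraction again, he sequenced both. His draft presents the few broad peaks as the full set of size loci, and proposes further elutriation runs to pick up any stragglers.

The peaks may well be real, but the design cannot show that the list is complete. These cells have undergone just one meiosis, so the elutriator was choosing among long parental segments. A segment containing both an enlarging and a shrinking allele can look neutral, and a broad peak can contain several loci. More runs would mainly make the existing peaks taller.

He should return to unfractionated spores, since his selected pools may already have lost useful alleles. He should let a large population mate at random, sporulate it, and repeat that cycle, with no size selection. For close, evenly opposed alleles, this roughly doubles the detectable effect. He can then elutriate over a million haploids of one mating type and sequence the extremes, with size-blind controls to set the threshold. His statistic should retain the sign of each frequency difference so that adjacent, opposing peaks stay distinct. If something must be cut, it should be the repeat elutriation.

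This strategy has not helped in every laboratory. He should check whether the new map adds loci, and whether an independent replicate recovers them more often than shuffled peak positions would.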